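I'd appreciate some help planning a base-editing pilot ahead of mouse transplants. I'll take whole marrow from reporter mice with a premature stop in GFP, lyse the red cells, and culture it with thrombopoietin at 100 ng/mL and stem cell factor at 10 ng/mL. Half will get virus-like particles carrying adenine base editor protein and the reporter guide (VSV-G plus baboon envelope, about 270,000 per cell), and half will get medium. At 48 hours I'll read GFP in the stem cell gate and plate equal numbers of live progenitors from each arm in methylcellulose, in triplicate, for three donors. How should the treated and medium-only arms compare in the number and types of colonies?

These particles deliver a short pulse of editor protein and guide, with no viral genome to integrate or keep expressing. The editor converts A to G while nicking one strand, which provokes much less damage signalling than a double-strand break, and it is largely cleared within a few days. Repairing the GFP stop changes nothing that a progenitor needs to grow or choose a lineage.

The dose of 270,000 per cell does make one wonder about toxicity, since VSV-G can harm cells in excess. However, that is a count of physical particles, only a small fraction of which deliver cargo, so it isn't comparable to an infectious multiplicity. Acute membrane damage would mostly show as reduced recovery at 48 hours, and you are plating equal numbers of live progenitors. To change the colonies, the treatment would have to leave survivors lastingly impaired, which is unlikely after such a brief exposure to the editor.

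I would therefore expect about the same number and types of colonies in both arms. Most should be granulocyte, macrophage or mixed granulocyte-macrophage colonies, with fewer erythroid and multilineage ones if the medium contains erythropoietin. Differences of roughly 10–20% are ordinary plating scatter, so average the triplicates and compare arms within each donor. The visible difference should be green colonies in the treated arm, from edited founders, and essentially none with medium alone.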